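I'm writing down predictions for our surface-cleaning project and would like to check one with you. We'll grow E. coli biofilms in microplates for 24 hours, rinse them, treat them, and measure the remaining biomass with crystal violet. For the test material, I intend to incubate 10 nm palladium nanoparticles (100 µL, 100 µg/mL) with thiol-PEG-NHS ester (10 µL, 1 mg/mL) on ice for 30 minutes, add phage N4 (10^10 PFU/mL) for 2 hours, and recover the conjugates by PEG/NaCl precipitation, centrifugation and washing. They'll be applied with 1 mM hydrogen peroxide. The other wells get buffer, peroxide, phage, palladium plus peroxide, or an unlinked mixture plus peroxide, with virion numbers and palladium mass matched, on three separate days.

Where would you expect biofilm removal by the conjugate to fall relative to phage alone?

Matching virion numbers does not match infectivity, because only the conjugated phage encounters NHS ester, which can modify tail lysines or attach particles that obstruct adsorption. The recipe supplies roughly 10^12 particles, or hundreds per virion if a few hundred microlitres of phage are added, so some loss is plausible. However, hydrolysis competes with coupling, the capsid offers far more surface than the short tail, and progeny phage are unmodified. A severalfold loss should mainly delay clearance when there is time for repeated infection. Reversing the ranking would probably require a much larger loss or a very short treatment.

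Palladium mass likewise does not match catalytic activity, since thiols bind its surface. Assuming a linker of a few kilodaltons, there are roughly a thousand molecules per particle, enough for appreciable coverage. Bulky PEG chains pack imperfectly, though, and peroxide is small enough to reach the remaining sites. Partial inhibition is likelier than complete poisoning, and it would shrink the added benefit without itself making the phage worse.

The conjugate also differs from phage alone in receiving peroxide and undergoing precipitation. Washing should leave little PEG or salt, and 1 mM peroxide alone should remove little established biofilm, given its catalase activity. Neither difference should dominate, although the unlinked mixture is the proper comparison for crediting any gain to attachment.

The likeliest result is that conjugate plus peroxide removes more biofilm than phage alone, leaving less crystal violet, because lysis opens the biofilm while bound palladium acts on peroxide close to the cells and matrix. The margin may be modest, since the peroxide dose is low and dead but attached material still stains. This prediction assumes several hours of treatment under conditions that support phage replication, and a plaque titre of the recovered conjugate would show whether unusually severe inactivation has occurred.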